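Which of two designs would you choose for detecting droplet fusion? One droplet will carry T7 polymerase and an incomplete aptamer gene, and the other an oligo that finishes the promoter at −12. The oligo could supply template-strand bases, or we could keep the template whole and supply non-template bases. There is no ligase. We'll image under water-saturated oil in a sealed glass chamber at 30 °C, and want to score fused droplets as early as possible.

Evaporation is the familiar trouble with droplets, but saturated oil and a sealed chamber should keep it in check.

Your two options produce the same base pairs and differ in where a backbone break remains within a protein's recognition site. That can be enough to change the rate. A protein may tolerate a break in one strand much better than in the other, possibly through a difference in binding, and knowing which strand it copies does not tell you which one to protect.

In your assay, a lower transcription rate means a longer wait before a droplet crosses the brightness threshold. At an early scoring time, some fused droplets would be counted as unfused, and you would underestimate fusion.

Take the first design. With T7 at 30 °C, a template nick at −12 performs close to an intact promoter. A non-template nick is markedly slower, roughly doubling RNA-driven response times, so it is worth choosing only when you want a delay.

Make the non-template strand continuous through a docking arm, the promoter and the aptamer sequence. End the template strand at −12, and let the oligo provide the rest of the promoter and pair stably with the arm. Load enough oligo that it is at least equimolar to the gene after the droplets merge, and set your scoring time from premixed droplets imaged beside oligo-free ones.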